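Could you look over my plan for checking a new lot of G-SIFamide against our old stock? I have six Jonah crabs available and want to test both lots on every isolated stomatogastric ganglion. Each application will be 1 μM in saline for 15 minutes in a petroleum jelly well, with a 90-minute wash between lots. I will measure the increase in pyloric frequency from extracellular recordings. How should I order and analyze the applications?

Go ahead and test both lots in each ganglion. Reuse becomes a problem when G-SIFamide is given in hemolymph, or at 10 μM in saline, because gastric mill activation then stays depressed for hours. You are applying 1 μM in saline, which causes no detectable desensitization, and your pyloric readout persists even after those stronger treatments. Separate groups would sacrifice precision for nothing.

Randomly choose three ganglia to receive the old lot first, and give the others the new lot first. Before each application, record a 15-minute saline baseline in the well, using identical solution exchanges. Monitor temperature, since a static well can warm by a few degrees and shift pyloric frequency. Keep your 90-minute wash and confirm that frequency settles near its starting value.

For each application, subtract the preceding baseline frequency from the frequency in peptide, using matching time windows. Then subtract the old lot's increase from the new lot's increase within each ganglion. Report the mean of those six differences with its confidence interval, and judge it against a tolerance chosen beforehand.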